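An enzyme cycling assay is meant to measure oxidised glutathione in a drop of blood. Yet extracts washed with chloroform read low against untreated standards, probably because dissolved solvent inhibits the enzyme. Any calibration can mislead when samples contain a suppressor that the standards lack.

**Exercise**

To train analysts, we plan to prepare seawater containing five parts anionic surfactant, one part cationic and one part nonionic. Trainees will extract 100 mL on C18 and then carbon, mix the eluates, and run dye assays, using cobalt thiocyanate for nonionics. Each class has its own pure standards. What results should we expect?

**Solution**

The cationic standards contain no anionics, whereas the mixed extract is full of them. Like the solvent, they suppress the response, though here probably by pairing with the target. At this excess, cationics may vanish entirely, and careful trainees would be blamed. Cationics themselves raise the cobalt thiocyanate colour, a separate effect that may be disguised by extraction losses.

The eluates should stay unmixed, since C18 takes most anionics away from the cationics recovered on carbon. Have trainees dry each under nitrogen, redissolve it in 4 mL of water and perform all three assays on it. They should then sum each class's two amounts and divide by 100 mL. Expect cationics to remain underestimated even so, as carbon recovers under half of them.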